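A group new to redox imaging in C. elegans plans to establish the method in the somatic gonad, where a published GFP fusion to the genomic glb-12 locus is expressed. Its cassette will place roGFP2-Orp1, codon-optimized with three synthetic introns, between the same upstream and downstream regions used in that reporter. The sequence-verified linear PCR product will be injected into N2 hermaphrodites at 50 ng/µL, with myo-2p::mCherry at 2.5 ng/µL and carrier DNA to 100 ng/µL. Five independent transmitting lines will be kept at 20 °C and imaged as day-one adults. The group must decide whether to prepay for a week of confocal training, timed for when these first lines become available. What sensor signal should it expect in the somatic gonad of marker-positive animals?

My first thought is that the same flanking regions should give the same expression. But the gonadal pattern belongs to a fusion with the genomic locus, which also contains the glb-12 exons and introns. The new cassette removes those, so it works only if the flanks alone are sufficient, and nothing stated shows that.

Could the missing sequence matter? Worm introns often carry tissue-specific enhancers or alternative promoters, so a construct with only the flanks can retain expression in some cells and lose it entirely in others. The three synthetic introns should improve expression generally, but they would not replace a gonadal enhancer, and neither would codon optimization. The GLB-12 protein may also have concentrated or stabilized GFP, making weak expression visible where a free sensor would be faint. I can't dismiss either possibility.

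I worry less about silencing, since repetitive arrays are mainly silenced in the germline, and the sheath, spermatheca and uterus are somatic. Mosaic loss could leave individual gonads dark, but is unlikely to do so across many animals from five lines. Sequence verification largely excludes a broken cassette, and 50 ng/µL is ample. Oxidation shifts roGFP2 excitation rather than abolishing fluorescence, so checking at both 405 and 488 nm covers that.

Do the marker and the five lines reassure me about the missing sequence? They don't, because a red pharynx shows only that the array is present there, and every line would share the same omission. The training week would therefore depend on one untested regulatory design, whereas waiting costs only some delay.

I would plan for absent or unusably weak signal in the somatic gonad, possibly with fluorescence in other cells. That is an inferred risk, since I don't know where the gonadal control elements lie, and I put it at only somewhat more likely than not. It is still enough that I would not prepay. I would build a parallel version with an established somatic gonad promoter, such as lim-7 regulatory sequence including its first intron for the sheath, and book once a line shows gonadal fluorescence on an ordinary microscope.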